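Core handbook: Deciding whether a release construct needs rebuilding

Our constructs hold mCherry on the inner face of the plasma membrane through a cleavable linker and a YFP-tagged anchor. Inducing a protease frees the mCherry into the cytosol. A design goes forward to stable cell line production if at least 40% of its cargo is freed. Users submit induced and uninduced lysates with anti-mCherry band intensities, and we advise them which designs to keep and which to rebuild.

A quick verdict from the submitted bands could send a successful design back for rebuilding. Free mCherry may register so weakly beside the anchored fusion that a construct releasing half its cargo scores only 5 to 10%. Band ratios can show broad trends, but they cannot be held against a 40% cutoff without validation, and rankings may shift too.

1. Reject nothing on the mCherry ratio alone. Record P/(P + U), where P is product and U is precursor, as a signal share that may greatly understate release.

2. Obtain the equivalent ratio from an anti-GFP blot of those lysates. Cutting leaves one YFP anchor for every freed cargo, so conflicting answers indicate a detection problem. Similar-sized fragments can suffer similar losses, which makes a match less conclusive.

3. Check 1 − U(induced)/U(uninduced) with matched loading. This does not depend on detecting cargo. Be suspicious when much precursor vanishes and little product appears, but allow for unrelated degradation and poor precision when cutting is slight.

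4. Add equal quantities of completely cut and intact construct to the same membrane whenever they are available. Their signals give the relative response, k = P(cut)/U(intact). Score designs as P/(P + kU). For example, with k = 0.2, a failing 15% becomes a passing 47%. With k close to 1, the original score stands.

5. Image cells before and after permeabilizing the plasma membrane, and measure the fraction of mCherry lost relative to uninduced controls. Freed cargo escapes while precursor stays anchored, so this tests release independently of transfer.

6. Apply the cutoff to the value supported by these checks, and hold any design with unresolved disagreement.

This effect is documented for few conditions and its cause is unsettled. Recheck k whenever the antibody or transfer procedure changes.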